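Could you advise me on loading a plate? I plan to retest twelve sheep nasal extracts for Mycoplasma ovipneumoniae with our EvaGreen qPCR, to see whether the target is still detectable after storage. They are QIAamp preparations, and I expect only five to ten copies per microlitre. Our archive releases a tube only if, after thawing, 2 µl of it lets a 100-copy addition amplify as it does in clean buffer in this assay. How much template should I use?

Use 2 µl of undiluted extract per 20 µl reaction.

Column extracts of sheep nasal swabs can inhibit a dye-based assay for this organism badly enough to hide most infections. With uncharacterised extracts, I would ask for a second well at 1:10 and, where possible, nasopharyngeal swabs. Your archive's release rule settles that concern. Every tube you receive will already have amplified a small spike normally, in your assay and at your template volume. Whatever causes the inhibition elsewhere, it is not interfering in these tubes.

Your real constraint is the scarcity of target. An undiluted well will hold roughly ten to twenty copies. At 1:10 it would average one or two, and some wells would receive none by chance. You could mistake that for loss during storage.

Mix and spin down the tubes, set up your usual replicates, and include a positive control and a no-template control. Score amplification with the correct melt peak as detection, and run all twelve undiluted.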